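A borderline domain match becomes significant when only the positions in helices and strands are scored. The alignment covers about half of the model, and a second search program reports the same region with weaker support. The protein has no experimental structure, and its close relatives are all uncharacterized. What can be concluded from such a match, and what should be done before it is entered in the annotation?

The match is a candidate for remote homology, but it does not establish the domain or its function. Scoring only helices and strands can rescue real homologs, but the cutoff must be calibrated for each program on hits to unrelated superfamilies. With HMMER, such false hits often pass a rescored E-value of 0.1. They tend to look stronger in HMMER3 local than in HMMER2 glocal (whole-model) searches, probably partly because HMMER3 selects high-scoring fragments, so start with a cutoff 100 to 1,000 times stricter for HMMER3 and check it on your library. Your second program's support may therefore only look weaker, though it adds little because it uses much the same signal.

I would first build an alignment of homologs with two or three rounds of HHblits or jackhmmer and submit it to HHpred. Uncharacterized relatives are still useful for this. A probability above about 95%, broader coverage and conserved family motifs would be persuasive. Then search an AlphaFold model with Foldseek, checking that the region is confidently predicted (pLDDT above about 70) and contains the family's core in the right topology.

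The missing half also needs explaining. Check the flanking sequence for a divergent remainder or an insertion splitting the match, and compare the gene model with relatives for truncation. If the match covers only a generic helical segment or coiled coil, it is probably spurious.

If profile and structural evidence agree, enter it as a putative domain, with coordinates and evidence, and transfer function only with further support. Otherwise, leave the protein uncharacterized and record the match in a note with its original score.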